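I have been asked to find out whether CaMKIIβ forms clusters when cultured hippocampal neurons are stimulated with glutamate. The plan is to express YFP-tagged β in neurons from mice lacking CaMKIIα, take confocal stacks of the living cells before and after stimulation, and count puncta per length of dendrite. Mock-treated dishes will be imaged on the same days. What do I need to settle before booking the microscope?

I remember that β can give a false negative. When the purified homomer is induced at 0.5 µM, its pellet barely grows at 16,000 × g, although it grows clearly at 100,000 × g. But that problem belongs to sedimentation assays. I will be counting puncta in intact cells, and nothing goes into a centrifuge, so spin force cannot affect my numbers. Ordinary confocal imaging is the right approach. I will keep acquisition settings and detection thresholds fixed, compare each dendrite with its own baseline and with mock-treated cells, and book the microscope as planned.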